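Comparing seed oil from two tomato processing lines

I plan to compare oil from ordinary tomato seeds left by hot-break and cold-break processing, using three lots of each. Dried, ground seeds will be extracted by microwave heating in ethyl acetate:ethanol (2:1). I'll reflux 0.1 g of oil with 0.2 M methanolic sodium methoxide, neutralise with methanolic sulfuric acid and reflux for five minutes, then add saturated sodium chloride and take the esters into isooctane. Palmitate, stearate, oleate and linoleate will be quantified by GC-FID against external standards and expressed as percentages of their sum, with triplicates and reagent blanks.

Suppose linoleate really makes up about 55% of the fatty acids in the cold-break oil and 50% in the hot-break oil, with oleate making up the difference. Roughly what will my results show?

You should see linoleate at roughly 57% in the cold-break oil and 52% in the hot-break oil, with oleate about five points higher in the hot-break oil. Palmitate and stearate should be essentially the same in both, at roughly 13–15% and 5–6% respectively.

The linoleate figures come out slightly above the true values because you are dividing by the sum of four fatty acids. That would distort the comparison if the omitted acids were abundant or differed substantially between the oils. In ordinary tomato seed oil, however, your four make up roughly 95–98% of the total, with the remainder mostly linolenate and small amounts of palmitoleate and arachidate. Taking 96% coverage, 55 divided by 0.96 is 57.3, and 50 divided by 0.96 is 52.1. Since oleate replaces the missing linoleate, the denominator is the same for both oils, and the five-point gap becomes about 5.2 points.

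Your preparation suits this measurement. Methoxide converts the glycerides to methyl esters, and all four esters pass readily into isooctane. Losses shared by the four cancel when you calculate percentages, while the external standards account for detector response.

Triplicates should typically agree to within about a percentage point, so the difference is comfortably within the method's resolution. Average them for each lot, compare the three lots per process, and label the results as percentages of the four measured fatty acids.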